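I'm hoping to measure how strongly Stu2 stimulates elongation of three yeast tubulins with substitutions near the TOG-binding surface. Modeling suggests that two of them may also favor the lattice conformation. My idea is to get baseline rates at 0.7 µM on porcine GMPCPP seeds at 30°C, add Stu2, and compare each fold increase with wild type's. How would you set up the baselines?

Find out where each mutant grows before committing to 0.7 µM. A mutant that favors assembly can be active and still give no usable seeded growth there, leaving your fold increase without a denominator. Yeast β-T238A, for instance, nucleates excessively at ordinary concentrations but can be measured about threefold lower.

1. Without Stu2, dilute each pure mutant through the wild-type range and well below it, say 0.9, 0.7, 0.5, 0.3, 0.2 and 0.1 µM. Run wild type alongside.
2. If a mutant grows at the same concentrations as wild type, keep your matched design.
3. If it grows only in a separate range, measure several concentrations there. Fit rate against concentration and compare its slope with wild type's.
4. If it grows nowhere, blend it 1:1 with wild type at totals of 0.5, 0.7 and 0.9 µM, and run pure wild type at those totals.
5. Include wild type alone at 0.25, 0.35 and 0.45 µM. Its lower limit of around 0.5 µM is just a rule of thumb, so you need to see that these seeds stay bare. A blend works if it grows while its wild-type half does not.
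6. Add Stu2 at the same tubulin composition and concentrations as each baseline. In a blend, Stu2 can act on the wild-type dimers too, so the stimulation cannot be assigned to the mutant alone.

Is blending sure to work? No. It works for α-V410A, whose blend has about twice the wild-type slope, but it hasn't been established for other mutants or ratios, or shown to beat changing the seeds. Step 5 will tell you whether it works for yours.

Run the dilutions before using any Stu2. Take pure baselines for every mutant with a usable range, and try blends for the rest, reporting both their baselines and their stimulation as blend values.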